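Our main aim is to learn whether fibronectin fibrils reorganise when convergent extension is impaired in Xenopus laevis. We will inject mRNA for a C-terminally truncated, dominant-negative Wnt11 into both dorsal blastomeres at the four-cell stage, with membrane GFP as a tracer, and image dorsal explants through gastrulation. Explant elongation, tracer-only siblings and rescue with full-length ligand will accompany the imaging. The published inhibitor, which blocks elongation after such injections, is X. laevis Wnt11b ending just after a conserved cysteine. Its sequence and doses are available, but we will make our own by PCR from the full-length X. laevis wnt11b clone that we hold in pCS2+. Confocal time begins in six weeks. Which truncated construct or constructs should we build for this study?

The construct has one job here, which is to impair convergent extension so that fibronectin can be examined. The published inhibitor is a truncated X. laevis Wnt11b, the template in hand is X. laevis wnt11b, and the dorsal injections are of the kind in which it blocks elongation. Its sequence and doses are available.

The endpoint could matter, because Wnts depend on disulfide bonds, and moving a cut past a cysteine might alter folding or secretion. If I were transferring the truncation to another species or paralogue, that uncertainty might justify several endpoints. Here I can copy the exact boundary in the same protein. Extra variants would each need titration, consuming embryos and part of the six weeks without saying more about fibrils.

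The laboratory clone could differ slightly from the published sequence, and PCR could introduce an error, but sequencing deals with both. The pCS2+ backbone is already suited to making capped mRNA. A fluorescent fusion seems unhelpful, since it would change the very end that defines the inhibitor, and membrane GFP already marks the injected cells.

Specificity deserves a thought, as a truncated Wnt may interfere with related ligands. A different cut would not obviously cure that, and the main question concerns impaired extension more than the unique role of Wnt11b. The planned rescue tests whether the effect runs through the expected pathway, while tracer-only siblings cover injection damage. Explant elongation will show whether the reagent is working in the batches being imaged. I find nothing in this use that asks more of the inhibitor than it is already known to do.

I would build one construct, an untagged copy of the published truncation in pCS2+, retaining the native signal peptide and placing a stop codon immediately after the published final residue. I would sequence the whole insert against the published version, then confirm in one pilot that the published dose blocks explant elongation before confocal time begins. I am quite sure that this single construct is the right choice, and I expect it to be ready with time to spare.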